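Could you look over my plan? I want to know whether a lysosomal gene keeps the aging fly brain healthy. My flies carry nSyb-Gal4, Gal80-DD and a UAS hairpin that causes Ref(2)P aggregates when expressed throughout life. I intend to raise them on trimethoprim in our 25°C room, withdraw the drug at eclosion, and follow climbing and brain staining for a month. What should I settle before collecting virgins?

Change the rearing temperature to 18°C. At 25°C, trimethoprim-stabilized Gal80-DD restrains nSyb-Gal4 only partly, so your hairpin could injure the developing brain and produce what looks like early aging. Cooling probably brings Gal4 activity down to a level the repressor can handle. You still need the drug, since cooling alone is also incomplete.

1. Vortex solid trimethoprim into molten food at 50°C, at 0.29 g/L (1 mM). Keep it covered at 4°C and use it within a week.
2. Start your cross and a control-hairpin cross on this food at 18°C. Leave the offspring there through pupation, allowing about three weeks.
3. Alongside these, raise larvae at 18°C and 25°C, each with and without drug, and stain for Ref(2)P. The cool, drug-fed group should come close to controls.
4. Transfer freshly eclosed adults to plain food at 25°C.
5. Test climbing on day 1 and weekly afterward, with at least five cohorts of 10–15 males per genotype. A deficit at the first test suggests developmental knockdown.
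6. Count aggregates in day-1 and older brains, and immunostain a Gal4-driven reporter on days 1 and 7 to confirm induction.

Give the most weight to early climbing and aggregates. Damaged flies can eclose in normal numbers, and a hairpin can do harm while a reporter stays invisible. Whole-head qPCR cannot exclude leak either, because other tissues dilute the neuronal change.

Support for this schedule is narrow and Gal4 lines differ in temperature sensitivity, so treat your first round as a pilot. Even if it goes well, report developmental knockdown as strongly reduced, since mild cellular changes can remain. If you later examine immunity or daily rhythms, remember that these flies have had both an antibiotic and a temperature shift.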